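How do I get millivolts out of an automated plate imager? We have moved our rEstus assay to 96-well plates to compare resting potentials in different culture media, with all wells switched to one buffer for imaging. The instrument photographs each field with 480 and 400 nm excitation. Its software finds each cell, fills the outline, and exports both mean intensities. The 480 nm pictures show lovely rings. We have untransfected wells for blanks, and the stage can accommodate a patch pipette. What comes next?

The filled outline is the setting to change. Inside a lovely ring there can be sensor that is almost dark at 480 nm but bright at 400 nm, probably in acidic endosomes and Golgi. It ignores surface voltage and lowers the ratio. Around rest, 10% extra F400 can make a cell look roughly 10 mV too positive. Blank wells contain no sensor and cannot remove this, while calibrating filled outlines leaves the differences between cells uncorrected.

Export the raw images and proceed as follows.

1. Use frames taken after about a second of illumination, once photoswitching has settled.
2. Select a band as wide as the visible rim at 480 nm. To automate this, apply four 3×3 ridge filters weighted −1, 2, −1 horizontally, vertically, and along each diagonal. Keep each pixel's maximum response and apply an Otsu threshold. Check against hand tracing before trusting the mask for quantification.
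3. Lay the band over the 400 nm picture, and cut out parts touching internal spots or lacking clear membrane localization.
4. With that one mask on both channels, calculate R = (mean F480 − background480)/(mean F400 − background400). Take care over background400, since this channel is weak and overlaps autofluorescence.
5. Image voltage-clamped cells through the same optics, at the same buffered pH, with the same masking. Fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)].
6. Convert with V = Vhalf − k·ln[ΔR/(Rmax − R) − 1], distrusting ratios near either plateau.

Individual calibration curves should almost overlap. A well given 1 µM gramicidin should cluster near 0 mV, and very positive cells deserve inspection for internal 400 nm signal.

The evidence for rim selection is qualitative and comes from rEstus in HEK293T cells. Look at both channels on your imager, try several band widths, and go narrower if added interior reduces R.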